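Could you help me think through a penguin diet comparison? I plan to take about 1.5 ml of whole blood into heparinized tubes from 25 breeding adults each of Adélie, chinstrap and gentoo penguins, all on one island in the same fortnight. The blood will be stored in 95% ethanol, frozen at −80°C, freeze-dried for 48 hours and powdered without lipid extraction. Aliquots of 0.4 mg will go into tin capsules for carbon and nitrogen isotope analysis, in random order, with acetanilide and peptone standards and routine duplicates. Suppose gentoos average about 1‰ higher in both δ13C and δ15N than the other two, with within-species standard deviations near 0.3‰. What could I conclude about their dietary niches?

Whole blood integrates diet over roughly the preceding three to four weeks, so sampling one island within a fortnight gives broadly comparable windows. Unextracted lipid could lower δ13C, but bird blood is lean. With lipid roughly 6‰ lighter than protein, a 1‰ gap would require its share of blood carbon to differ by about 15 percentage points, which is implausible and would not explain δ15N. Ethanol storage can also shift values, but usually by a few tenths per mil at most, and similarly across species.

Breeding stage deserves thought because fasting can raise δ15N. However, Adélies and chinstraps undertake longer incubation fasts than gentoos, so this would more likely narrow the gap than create it.

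The difference, over three within-species standard deviations on each axis, therefore supports a distinct gentoo isotopic niche during those weeks. The likeliest explanation is more inshore or benthic feeding and somewhat more fish or other higher-level prey. The nitrogen gap equals roughly a third of a trophic level, although habitat baselines may contribute, and diet proportions would require local prey values. Similar Adélie and chinstrap values are consistent with shared reliance on krill, without proving identical diets or foraging grounds.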